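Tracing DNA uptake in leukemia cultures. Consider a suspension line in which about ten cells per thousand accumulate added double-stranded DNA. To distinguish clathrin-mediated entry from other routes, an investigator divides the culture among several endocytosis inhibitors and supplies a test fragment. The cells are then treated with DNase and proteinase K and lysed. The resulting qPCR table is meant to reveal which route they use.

Such a table cannot be read until membrane leakage has been measured. Inhibition acts on ten cells per thousand, whereas injury can reach all thousand. If ten others become leaky and admit similar amounts of DNA, a perfect block looks like no effect. If two hundred do, the signal rises twentyfold. Surface enzymes do not reliably remove this contribution.

In general, the treated-to-control ratio approximates r + kd/f. The term r is the proportion of real uptake left. Obtain f, the competent fraction, by counting internally labeled cells after stripping. Obtain d, the newly leaky fraction, by supplying an impermeant dye alongside the DNA. Estimate k by dividing the probe brightness of leaky cells by that of competent cells.

Titrate until kd/f is small beside the decline of interest, and start afresh for every line, since a drug that lowers the signal in one may raise it in another. Accept a route only after independent inhibitors give reproducible decreases.

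This model has not been directly tested, and the damage is largely inferred from cytology. Check by microscopy whether dye and excess DNA coincide.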